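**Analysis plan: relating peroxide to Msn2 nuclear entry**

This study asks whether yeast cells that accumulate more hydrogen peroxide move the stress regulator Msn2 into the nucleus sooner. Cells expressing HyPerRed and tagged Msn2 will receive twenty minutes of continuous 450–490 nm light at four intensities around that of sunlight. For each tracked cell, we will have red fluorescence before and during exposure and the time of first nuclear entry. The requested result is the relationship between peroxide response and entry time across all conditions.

The blue stimulus falls on a single-wavelength sensor for minutes, so it bleaches HyPerRed while generating the peroxide being measured. Brightening is capped at about twofold, but bleaching accumulates. We expect raw traces to hold for around two minutes and then decline, fastest under the strongest light. Using raw fluorescence could assign the lowest peroxide scores to the cells with the most, reversing the relationship with entry time.

1. We will record cells carrying peroxide-insensitive C199S at all four intensities, with identical acquisition settings and timing. This reference is essential, since a decay fitted to active HyPerRed would remove real signal.
2. For both probes, we will normalize each cell's median fluorescence as f(t) = F(t)/F(before).
3. For each sensor cell, we will compute R(t) = f_sensor(t)/mean[f_C199S(t)], using controls from the same intensity and time. A cell fading less than the controls has R above 1.
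4. We will plot mean R and its uncertainty alongside both uncorrected traces, expecting R to increase with intensity.
5. We will compare sensor and control using per-cell f values before correction, with a Mann–Whitney test if bright cells skew the distribution.
6. We will add 0.4 mM peroxide under minimal illumination to confirm that only the active probe responds. Deleting the oxidase Pox1 should reduce the corrected light response while sparing the response to added peroxide.
7. Only then will we relate entry time to R at a fixed, prespecified time, within and across intensities.

The correction assumes equal bleaching of the two probes and yields relative changes, so we will not report a threshold concentration for entry. The expected trace shape has narrow support, and dim light may allow a raw rise. We will therefore measure the shoulder and bleaching rate on our microscope before the main recordings.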